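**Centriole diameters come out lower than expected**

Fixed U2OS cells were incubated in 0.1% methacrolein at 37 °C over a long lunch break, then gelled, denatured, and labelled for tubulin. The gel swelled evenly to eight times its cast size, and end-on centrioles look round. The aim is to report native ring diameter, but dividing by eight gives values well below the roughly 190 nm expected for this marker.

**Likely cause:** Anchoring lasted too long. Prolonged methacrolein exposure holds dense structures back while the surrounding gel swells normally. Rings lose around 15% by 20 minutes and a third by three hours, so the gel factor overstates their enlargement.

**Remedy:** Start again with fresh coverslips and a timer. Apply 0.1% methacrolein at 37 °C for 7–10 minutes, aspirate immediately, and wash in PBS two or three times for 5 minutes each. Avoid going much shorter, which also reduces diameter. Do not merge anchoring with gelation, which can break up tubulin staining.

**Verification:** Average about 20 end-on rings at the same level along the centriole. Divide by the independently known native diameter for your marker. The quotient should match the gel factor, with rings around 1,500–1,600 nm.

**If the mismatch persists:** The window has not been widely tested, so try 3, 7, 10, and 20 minutes. Then review denaturation, starting from 1.5 hours at 85 °C in SDS buffer at pH 6.8. Select the condition that matches the gel, even if another gives larger rings.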